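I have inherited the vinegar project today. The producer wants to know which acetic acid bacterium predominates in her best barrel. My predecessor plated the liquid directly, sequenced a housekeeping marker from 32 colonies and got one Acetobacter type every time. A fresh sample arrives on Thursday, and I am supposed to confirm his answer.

My first thought was to pick another 32, but what would I be sampling? His 95% limit of roughly 9% for other types applies to whatever makes tidy colonies. With gut Campylobacter, every pick can be a minority type although other abundant types grow alongside it. I don't know that vinegar does this, so I need a comparison that could reveal it.

I'll mix Thursday's sample, freeze half and plate half. After saving isolates, I'll wash off the entire plate, films included. That harvest and the bead-beaten frozen half will each get DNA extraction, tenfold dilution, triplicate high-fidelity marker PCR and deep sequencing. I'll add blanks, plus a known mixture to check amplification bias.

After removing artefacts and checking rarefaction, I'll compare exact variants at matched depth. The direct reads will answer her question, and the harvest will tell me what I can culture. For any unpicked type at frequency p, a tiny (1 − p)^n will argue against bad luck. Until then, I can tell her only that his type was present.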